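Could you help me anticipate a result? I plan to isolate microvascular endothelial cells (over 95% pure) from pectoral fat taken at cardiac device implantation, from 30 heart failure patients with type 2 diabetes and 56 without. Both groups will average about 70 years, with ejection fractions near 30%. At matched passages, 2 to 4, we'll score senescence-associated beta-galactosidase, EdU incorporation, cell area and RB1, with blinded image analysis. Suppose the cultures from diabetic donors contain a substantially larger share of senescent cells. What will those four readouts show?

A cell from either group has spent decades in an ageing donor, then experiences digestion, sorting, atmospheric oxygen and repeated passage. Some comparator cells will therefore be senescent too. That baseline would mask a difference only if it approached the assays' ceiling, which is unlikely in cultures that still expand and cannot be squared with a substantially larger share in the diabetic group.

At each passage, an arrested cell is diluted by dividing neighbours, but the supposed excess is present in the cultures being scored. It will not reverse during feeding or fixation. Such a cell keeps growing, accumulates lysosomes and fails to enter S phase during the EdU pulse. Its RB1 protein stays hypophosphorylated and restrains E2F, which requires no increase in the amount of RB1.

Cultures from diabetic donors should therefore show more beta-galactosidase-positive cells, a lower EdU-positive fraction and a larger mean cell area, with overlap between individual donors. RB1 should shift towards its active, hypophosphorylated form, giving less phospho-RB1. Total RB1 protein or transcript is less predictable and may be unchanged or lower, so a failure to rise would not contradict the other three readouts.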